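Even 10 mM calcium may not open a TMEM16A channel whose calcium-binding site is mutated. Strontium, being chemically similar, fails too, so the channel seems absent. Yet cadmium opens it, possibly by binding differently. A useful second test must be able to escape whatever defeats the first.

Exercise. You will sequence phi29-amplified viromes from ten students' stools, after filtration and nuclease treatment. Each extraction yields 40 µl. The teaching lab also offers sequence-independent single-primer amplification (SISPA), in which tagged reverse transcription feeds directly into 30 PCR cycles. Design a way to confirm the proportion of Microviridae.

Solution. SISPA looks like a fresh test, but it resembles phi29 as strontium resembles calcium: both depend on a similar binding event, here random priming. Phi29 favours small single-stranded circles. SISPA probably favours single strands as well, because duplexes remain closed during reverse transcription. The shared error would be an excess of Microviridae, accepted because it appeared twice.

Omitting second-strand synthesis does not keep these viruses out of SISPA libraries, where they can dominate as fully as after phi29. Exchanging the methods thus cannot diagnose an artifact. This doesn't hold in every lab, so check your samples directly. Save part of each extract unamplified, measure the main Microviridae and double-stranded phages by qPCR, and compare their ratios with length-corrected read counts. If amplification inflated Microviridae, qPCR should give them a lower share.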